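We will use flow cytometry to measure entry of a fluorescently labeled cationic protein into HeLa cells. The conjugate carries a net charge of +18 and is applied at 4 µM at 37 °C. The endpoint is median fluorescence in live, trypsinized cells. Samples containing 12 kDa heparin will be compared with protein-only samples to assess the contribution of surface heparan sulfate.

Whole-cell fluorescence counts protein swallowed in complexes along with protein that entered free. When protein exceeds the sites on long heparin chains, aggregates can form and uptake can increase severalfold, apparently by endocytosis. Our analysis will therefore allow changes in either direction.

We define R as protein µM divided by chain µM, the latter being µg/mL divided by 12. Estimated capacity from charge is n = 55/18, or about three, so R equals n near 16 µg/mL. Because low doses may also suppress entry, a pilot at 0, 2, 6, 16, 48 and 120 µg/mL will precede decisions on replication. Competition will be assessed from 48 µg/mL upward, where R is at most n/3.

Enhancement will be classified as aggregate endocytosis if unfiltered mixtures contain particles by light scattering, heparin inhibits at 4 °C relative to cold protein alone, and a 20-residue fragment fails to enhance. Such a finding would neither exclude heparan sulfate dependence nor demonstrate cytosolic delivery. Supporting evidence is narrow and labels may move the thresholds, so every check will use the conjugate.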